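Dear colleague,

Measuring clone area in a fly's developing wing is meant to show how badly slow-growing cells lose to their neighbours. For unknown reasons, those cells cover less ground in males. Collect more males in one batch, and competition appears to have strengthened when only the sample has changed.

Something similar probably affects pooled lung references. Ancestry groups contribute in different proportions at different ages, so the fitted curve appears to blend ageing with a change in who was measured. Both averages depend on who gets included, which brings me to your proposal.

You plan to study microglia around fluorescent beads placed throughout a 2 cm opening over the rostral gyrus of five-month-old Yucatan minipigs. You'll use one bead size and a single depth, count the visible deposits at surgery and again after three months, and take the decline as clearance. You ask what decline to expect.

Your deposits are the flies, and a growing skull decides which enter the second batch. Expect a decline even if no bead is cleared. The analogies can't tell you where, but in young Yucatans it is known that remodeling puts the lateral cortex under bone within 1–3.5 months and leaves the medial cortex visible. You would overestimate clearance, and might think it faster laterally.

Please place the deposits in the half nearer the midline, strung out front to back and away from the sagittal sinus and its veins. Chart each against the surface vessels, and compare only territory identified on both occasions. If a deposit seems gone, track its vessels to the rim and open the bone laterally before you credit the microglia.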